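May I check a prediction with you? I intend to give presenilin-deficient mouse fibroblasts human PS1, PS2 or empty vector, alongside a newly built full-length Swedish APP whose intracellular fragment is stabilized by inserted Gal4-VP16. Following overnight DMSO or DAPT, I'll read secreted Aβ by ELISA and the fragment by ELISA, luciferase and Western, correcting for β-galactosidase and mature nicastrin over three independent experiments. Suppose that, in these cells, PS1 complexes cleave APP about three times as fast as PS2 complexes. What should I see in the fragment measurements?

My first thought is that fragment assays are simplest with a ready-made substrate such as C99, where the only remaining step is γ-cleavage. Full-length APP must first be trafficked and shed, so I wonder whether this new construct could set the ratio itself. The Swedish mutation acts at the β-site, and Gal4-VP16 sits on the cytoplasmic side, leaving the transmembrane cleavage region intact. Changes in expression, shedding or fragment lifetime should apply to both presenilins alike. To erase a threefold difference, shedding would have to be so slow that both enzymes consumed nearly all their substrate. That seems unlikely with overexpressed Swedish APP, and your premise already specifies the relative cleavage rate in these cells.

I also ask whether the readouts still follow production once the fragment is stabilized. A longer lifetime raises the amount in both arms by about the same factor, which preserves the ratio and makes detection easier. Luciferase could flatten at high fragment levels, since VP16 is a strong activator, but the ELISA and Western would reveal that. The ELISA does need to distinguish the released fragment from its precursors, which share its sequence. Your DAPT and empty-vector samples test this directly, because precursor cross-reaction would leave a high signal in both.

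So I expect roughly three times as much fragment with PS1 as with PS2, after background subtraction and normalization. The ELISA should give the best number, the Western should show a correspondingly stronger free-fragment band, and luciferase should rank them the same way, perhaps with a smaller ratio. DAPT and empty vector should give little free fragment and an accumulation of membrane-bound C-terminal fragments. I would use empty vector only as background, since it has almost no mature nicastrin to divide by.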